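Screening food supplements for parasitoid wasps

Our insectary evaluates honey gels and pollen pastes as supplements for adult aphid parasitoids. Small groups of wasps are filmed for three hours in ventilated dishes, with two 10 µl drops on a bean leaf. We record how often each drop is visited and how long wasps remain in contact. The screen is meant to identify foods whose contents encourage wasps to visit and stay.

Test every supplement directly against plain agar, and include dishes of agar against water.

1. Heat 1–2% agar in water alone and set 10 µl drops without scalding the leaf. Adjust this provisional concentration until they stay raised for three hours, so the blank persists like the food.
2. Put supplement and agar on randomly assigned sides. Water alone may flatter a supplement, because some flies frequent foodless agar far more than water, sometimes about as much as food.
3. Run the agar and water dishes concurrently. Wasps may behave differently from flies, and this measures their response to the blank.
4. Provide a separate water source to limit visits driven by thirst.
5. Log drying and keep scoring each spot, since insects may feed on residue.
6. Calculate paired ratios and confidence intervals for visits and for contact, with dishes as replicates. Keep pairings separate, because a blank's appeal depends on the alternative.
7. Call the contents attractive only when the supplement outperforms agar. One that fails may still be eaten.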